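Warm detergent and protease are meant to open a nematode's tough cuticle and release its RNA. The RNA can emerge fragmented, probably because the worm's nucleases work during the slow digestion. Milling straight into denaturant avoids this.

Mouse blood waiting on ice can lose most of its arginine within hours and gain ornithine, probably because an enzyme converts one into the other. Prompt separation and freezing are advised. Both samples change until their chemistry is stopped.

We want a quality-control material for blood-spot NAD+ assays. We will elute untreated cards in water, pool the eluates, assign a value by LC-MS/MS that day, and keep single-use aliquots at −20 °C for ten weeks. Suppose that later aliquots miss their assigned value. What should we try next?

This pool also waits with nothing inactivated, so its composition can shift. NAD+ behaves like the ornithine: although it falls on cards, it can rise about 1.5- to 2.7-fold in frozen water eluates, probably enzymatically. We could blame a sound instrument, just as a patient's inflated reading could hide deficiency. Freezing is insufficient here, and nothing added later reverses the rise.

1. Discard the pool and make fresh spots.
2. Elute in water and immediately add two volumes of acetonitrile, reaching 67%. Alternatively, start from guanidinium-coated cards.
3. Assign the value, aliquot and freeze.
4. Require 85–115% of that value over ten weeks before adopting the material.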